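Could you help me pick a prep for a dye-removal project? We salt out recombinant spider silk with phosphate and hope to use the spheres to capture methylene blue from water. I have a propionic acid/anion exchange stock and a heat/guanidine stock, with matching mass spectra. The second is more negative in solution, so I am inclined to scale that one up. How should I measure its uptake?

Please keep both stocks in the running until you have made spheres. Their charge order can flip on assembly, with guanidine-free acid silk ending up about twice as negative. For doxorubicin, that can mean upward of 50% more uptake. This is tentative and may not carry over to your silk or dye, so here is how to find out.

Match the protein concentrations and add each stock to ten volumes of 2 M potassium phosphate, pH 8. Read the washed particles' zeta potential in 10 mM NaCl and look for pores by electron microscopy.

Next, shake 1 mg overnight with 1 ml of 25 µg/ml methylene blue. Uptake is (starting concentration − supernatant concentration) × volume / particle mass. Set up parallel tubes with net-neutral rhodamine B. If only the cationic blue favors one prep, surface area alone is an unlikely explanation.

Scale up whichever captures more. Should that be the acid stock, leave it as it is. Precipitation and redissolution in guanidine thiocyanate should shrink and smooth its spheres, with unknown effects on charge and uptake.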